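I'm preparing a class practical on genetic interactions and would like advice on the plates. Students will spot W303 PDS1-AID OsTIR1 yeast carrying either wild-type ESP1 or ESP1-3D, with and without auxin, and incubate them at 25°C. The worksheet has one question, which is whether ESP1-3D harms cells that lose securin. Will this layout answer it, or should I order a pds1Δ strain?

Compare ESP1-3D directly with wild-type ESP1 on the same auxin plate, using the auxin-free plate as your baseline. The choice between degron and deletion matters when growth is used to call an allele more or less active, since treating depleted cells as nulls can reverse that call. Your worksheet asks only whether the combination is harmful, and ESP1-3D is harmful in both backgrounds. Keep the strains you have, spot ten-fold dilutions, and have the students score the additional growth defect on auxin as a harmful interaction.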